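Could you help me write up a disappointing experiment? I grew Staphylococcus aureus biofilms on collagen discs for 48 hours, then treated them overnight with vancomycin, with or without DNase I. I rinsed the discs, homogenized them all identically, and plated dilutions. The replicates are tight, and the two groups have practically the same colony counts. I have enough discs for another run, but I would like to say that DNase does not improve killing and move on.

Writing "no improvement" would treat equal colony counts as equal numbers of survivors. Staphylococcal clumps can withstand homogenization, and each gives one colony. If DNase makes them five times smaller, it can hide an extra 80% kill, however tight your replicates are.

Use the remaining discs for four arms: vehicle (V), DNase (E), vancomycin (A), and both (C). Plate the treatment fluids and rinses too. In mean log10 counts, a positive E − V suggests dispersal, though zero does not exclude it. Estimate (C − A) − (E − V) with its confidence interval. A negative value supports extra killing only if dispersal inflates counts similarly with and without vancomycin.

Above all, inspect the homogenates under a microscope. If clumping differs, wash out the drug and mildly sonicate half of every sample. You will need to validate this step: counts should plateau, a dispersed control culture should stay unharmed, and particle sizes should match across arms.

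If counts are still equal, report no detectable extra killing. Until then, say that recoverable CFU did not differ and that disaggregation could have masked killing.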